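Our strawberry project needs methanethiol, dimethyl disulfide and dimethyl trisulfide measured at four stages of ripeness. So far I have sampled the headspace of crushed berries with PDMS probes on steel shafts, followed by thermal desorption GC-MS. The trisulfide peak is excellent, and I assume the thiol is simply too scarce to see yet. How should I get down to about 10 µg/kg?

Change the sampler. Steel-cored probes, even with carbon coatings, can miss abundant methanethiol, and your trisulfide peak may be inflated.

Hang a thin-film SPME device and one glass-jacketed PDMS stir bar above 3 g of berries plus internal standard in a sealed 20 mL vial. Leave it unstirred at 40 °C for 150 minutes, then desorb both together. The film contributes area and the bar adds capacity.

Other labs report mixed outcomes, so test berries spiked only with methanethiol at 10 µg/kg. You want a thiol peak without extra disulfide or trisulfide.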